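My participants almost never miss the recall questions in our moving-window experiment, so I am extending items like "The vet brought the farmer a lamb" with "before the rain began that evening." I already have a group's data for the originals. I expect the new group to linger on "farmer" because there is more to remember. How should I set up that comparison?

These times arise as readers tap through a mask that shows how much text remains. They may budget accordingly, although that explanation is untested. Expect "farmer" to become faster, provisionally by a quarter, even if recall suffers.

Randomly assign fresh participants to short (−0.5) or long (+0.5) items. On shared words, fit log(RT) ~ length * trial + (1 | participant) + (1 | item), standardizing trial. Convert the length coefficient b to a percentage using 100 × (exp(b) − 1). To test memory demand itself, vary it while keeping sentence length fixed.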